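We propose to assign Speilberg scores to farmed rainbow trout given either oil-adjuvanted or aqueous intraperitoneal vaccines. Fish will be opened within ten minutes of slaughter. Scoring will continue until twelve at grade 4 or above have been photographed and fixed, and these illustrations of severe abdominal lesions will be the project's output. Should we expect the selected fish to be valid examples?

Post-mortem deterioration is the obvious objection, but opening within ten minutes removes it. I also considered the reliance on a scale that responds mainly to one lesion, since such measures overlook injury taking other forms. Trout can have pigment without adhesions, which this scale ignores below grades 5–6, and it misses fluid and microscopic fibrin too. Anyone claiming safety must therefore examine those separately.

For that weakness to mislead, though, someone has to draw a conclusion from a low score. These applicants use only high scorers, and will neither estimate prevalence nor pronounce a vaccine safe. Passing over a mildly pigmented fish cannot make the adhesions in a selected one less real.

I expect valid examples, probably mostly from the oil-vaccinated stock. The ordinary Speilberg score is sufficient for choosing them, and I recommend collecting the twelve at the proposed threshold, with no additional assessments.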